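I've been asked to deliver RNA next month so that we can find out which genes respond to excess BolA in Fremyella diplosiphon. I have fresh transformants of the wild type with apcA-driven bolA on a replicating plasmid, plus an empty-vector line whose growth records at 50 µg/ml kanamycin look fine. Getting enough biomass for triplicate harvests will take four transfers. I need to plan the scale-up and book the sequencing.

Ordinarily I'd copy the control's 50 µg/ml, but that could leave me extracting RNA from dying cells. Hard selection probably raises plasmid copy number until BolA becomes lethal, so the sustainable dose may be a tenth of that or less. I'll scale up at 3.5 µg/ml, with a reserve at 2. A green first flask won't justify going higher, since early growth can overstate the limit about fourfold. At every transfer I'll spin down a sample and look for blue or pink supernatant, which signals lysis. I'll book sequencing after several clean passages, with the control grown at the matching dose.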